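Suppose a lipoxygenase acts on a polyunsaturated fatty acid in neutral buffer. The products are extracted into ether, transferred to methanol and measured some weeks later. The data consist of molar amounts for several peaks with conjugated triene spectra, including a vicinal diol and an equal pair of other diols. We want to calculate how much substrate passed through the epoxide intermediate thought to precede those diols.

Let E be the epoxide formed and f the fraction surviving workup. Neglecting other losses, hydrolysis gives diols D = (1 − f)E. Equating D with E therefore assumes f = 0, as leukotriene A4 would suggest.

That assumption can fail. The analogous 15,16-epoxytriene from α-linolenic acid apparently survives in part through a neutral 30-minute incubation and ether extraction. Storage methanol then becomes a slow, unintended trap, adding to either face of C9 to give 9-methoxy-16-hydroxy artifacts in a 1:1 ratio.

If a fraction g of the surviving epoxide reacts, the adducts total M = gfE. Hence D + M = E − (1 − g)fE. The sum approaches E as methanolysis finishes and otherwise falls short.

So identify the adducts by GC/MS, report them as solvent products and use D + M. Exclude any diols attributable to double dioxygenation.

Removing methanol makes g zero, so analyze future extracts promptly or hold them in dry acetonitrile at −80°C under argon. Neither fraction is known, the inference rests on one enzyme, and this storage is untested. Compare fresh, acetonitrile and methanol portions, expecting M to rise only in the last.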